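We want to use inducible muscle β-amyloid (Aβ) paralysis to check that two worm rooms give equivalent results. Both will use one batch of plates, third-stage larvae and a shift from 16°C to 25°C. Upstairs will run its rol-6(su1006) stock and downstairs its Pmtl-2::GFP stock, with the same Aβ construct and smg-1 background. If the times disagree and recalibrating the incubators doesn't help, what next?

Best answer: Your test object changes with the room. A standard can reveal a difference between sites only if it is itself the same at both, including features added purely for identification. Otherwise its quirks get blamed on the site.

Here the standards carry different markers, and Roller strains paralyze later than intestinal GFP strains with the same construct. You wouldn't guess that from their impaired movement. It's an unexplained observation from a few strains, and integration site or copy number may contribute. Still, expect upstairs to look slow, as though something there protected the worms. You could end up adjusting a perfectly good incubator.

Send one stock to both rooms, which matches the marker automatically. If you choose the GFP stock, start scoring 12 hours after upshift and continue every two hours. Use three populations totaling over 100 worms per room, and run both rooms in parallel at least three times. Don't rescue the mixed comparison by subtracting a Roller delay measured in other strains. Judge the rooms by that single stock's time to 50% paralysis.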